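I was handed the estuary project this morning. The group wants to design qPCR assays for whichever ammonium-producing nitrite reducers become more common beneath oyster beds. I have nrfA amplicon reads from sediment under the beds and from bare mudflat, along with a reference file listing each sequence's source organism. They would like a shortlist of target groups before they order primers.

Primers need coherent sequence groups, and organism names won't supply them, because nrfA clades cut across phyla. Plain lineages would split the classifier's votes and could strand my targets at Bacteria. I'll place each reference copy in its clade on a protein tree, then prefix every rank, as in `CladeX_Bacteria;CladeX_Phylum;`, down to genus. Votes can then agree on a clade despite an uncertain phylum. I'll classify OptiClust OTUs, since greedy clustering could merge responders with nonresponders, and confirm each shortlisted target on the tree before anyone designs primers.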